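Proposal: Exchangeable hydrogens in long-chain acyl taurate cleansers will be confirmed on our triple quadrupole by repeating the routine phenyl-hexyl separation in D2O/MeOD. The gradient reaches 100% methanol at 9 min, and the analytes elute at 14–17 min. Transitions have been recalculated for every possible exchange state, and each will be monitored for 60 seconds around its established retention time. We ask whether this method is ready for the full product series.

Review: One would normally ask whether deuteration takes the ions out of the monitored masses, but the recalculated transitions cover that.

I am less comfortable with short, timed observations of peaks that elute under unchanging solvent, when the times were established in a different eluent. Agreement between eluents during a steep gradient is probably due to the gradient masking their differences, so it offers little assurance about a hold. The underlying mechanism is unknown.

These taurates elute five to eight minutes into the hold. If they move, the instrument will record flat traces, with no full scan to search afterwards, and the series will have to be repeated.

There is a specific reason to expect movement. On C18, surfactants combining a polar head with a long apolar tail can elute from the methanol hold as much as 10 min earlier in D2O/MeOD, forming sharper peaks about where the gradient ends. Support is limited to one column type and mainly anionic surfactants, so neither direction nor size is assured for taurates on phenyl-hexyl. Please first run short- and long-chain standards in both eluents with scheduling turned off. That should reveal whether, and how far, they shift. Until then, set the acquisition and peak-matching windows from 7 min to comfortably beyond 17 min. I would approve the series once any narrower windows rest on times measured in the deuterated eluent.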